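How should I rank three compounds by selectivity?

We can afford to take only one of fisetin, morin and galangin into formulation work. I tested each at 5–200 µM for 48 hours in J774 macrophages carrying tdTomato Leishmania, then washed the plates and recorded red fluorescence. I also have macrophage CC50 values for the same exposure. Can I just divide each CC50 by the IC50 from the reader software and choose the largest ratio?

The ratio is right, but get its denominator from microscopy. All three candidates are flavonol aglycones, which can add red background in macrophages at tens of micromolar, even after washing and blank subtraction. That light passes for living parasites and inflates the IC50. Because it differs among compounds, it could reorder your ranking.

Repeat the treatments on chamber slides, including vehicle. Fix, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture under oil immersion. Multiply the percentage of macrophages infected by the mean amastigotes per infected macrophage to get an infection index. Calculate inhibition as 100 × (1 − treated index/vehicle index), fit the IC50 by nonlinear regression, and then rank by CC50/IC50.

Your plate readings are usable only at doses where washed, treated, uninfected macrophages stay within vehicle variation and infected wells do not brighten with dose. Those doses must bracket 50% inhibition to support a fit.

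If selectivity comes out near or below 1, the activity may reflect host damage, so be prepared to advance none of them.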